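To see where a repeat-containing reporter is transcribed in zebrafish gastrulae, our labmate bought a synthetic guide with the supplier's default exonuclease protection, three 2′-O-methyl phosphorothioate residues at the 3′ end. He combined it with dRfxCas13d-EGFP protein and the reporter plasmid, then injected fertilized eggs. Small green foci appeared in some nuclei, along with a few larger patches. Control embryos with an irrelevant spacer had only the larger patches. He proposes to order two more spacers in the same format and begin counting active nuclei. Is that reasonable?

The ortholog is RfxCas13d, whose guide runs 5′-repeat-spacer-3′. The supplier's default therefore sits on the free spacer end, where this chemistry is known to work, and the direct repeat remains native. His proposal is sound.

Trouble arises when a 3′ addition lands on the repeat, as it does with PspCas13b. Cy3 in that position can wipe out labeling, presumably because the protein no longer recognizes its guide properly. His guide has nothing on the repeat, so no redesign is needed. Moving the protection to the 5′ end would only put it on the part best left alone.

He can continue as follows.

1. Order both new guides in the existing format, purified by HPLC. No dye is required, because EGFP supplies the signal.

2. Preassemble each with protein at his working concentrations. If these are not yet fixed, about 5.6 µM protein and 8.4 µM guide make a reasonable starting point.

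3. Inject about 1 nL at the one-cell stage, with the plasmid at 50 ng/µL.

4. Run the irrelevant spacer and an unmodified guide alongside the new designs. A blank result with unmodified RNA would be unsurprising, since this ortholog can depend on protected guides for visible labeling.

5. Adjust the amounts according to signal-to-noise. Raising dRfxCas13d can improve labeling, so a higher protein dose is worth trying if foci are weak.

6. Score the small nuclear foci in the green channel. The larger patches, which also occur in controls, are probably nucleolar aggregates and should be excluded.

7. Verify by single-molecule FISH that the foci coincide with reporter RNA.

8. Report the fraction of positive nuclei per embryo, bearing in mind that injected plasmid is inherited mosaically.

If he later moves to a transcript without repeats, he should validate detection afresh, because success with this reporter does not guarantee it.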